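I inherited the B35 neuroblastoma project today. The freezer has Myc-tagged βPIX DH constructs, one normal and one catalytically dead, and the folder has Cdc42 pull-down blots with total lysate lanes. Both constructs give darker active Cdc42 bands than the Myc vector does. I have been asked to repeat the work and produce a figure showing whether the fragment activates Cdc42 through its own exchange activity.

My first instinct is to call the mutant leaky and make another. I will sequence it, but a perfectly dead replacement could behave identically. I should first ask what this fragment still binds.

If it tied up substrate or an activator, Cdc42-GTP would drop. If it tied up an inhibitor, Cdc42-GTP would climb. There is such an inhibitor: active non-muscle myosin II grips Dbl-family exchange factors (GEFs) by the DH domain. Both constructs might be crowding the cells' own GEFs off myosin.

So the baseline matters most. For every lane I will divide pulled-down by total Cdc42, then divide by the vector's value. Normalizing to the mutant would conceal whatever the fragments share. If they rise together at matched Myc levels, I cannot credit their catalysis. I will blot Rac1 too, since the responding GTPase seems to depend on cell type.

All dishes need the same medium changes and lysis schedule. Nerve growth factor can loosen the complex in roughly ten minutes, so sloppy timing could imitate my effect.

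Next I need a βPIX antibody that binds outside the DH domain, so that I precipitate only the endogenous protein. I expect less myosin IIB per recovered βPIX with either fragment. I will also give vector cells 50 µM blebbistatin for 30–60 minutes to see whether releasing GEFs another way activates Cdc42.

That still leaves the order of events, because active Cdc42 can separate the pair, apparently through PAK1. I will check whether displacement continues with dominant negative PAK1 and whether GEF knockdown blunts activation. I may have to deplete several.

The evidence behind this idea is slim and other groups' results vary, so I need to establish it in B35 cells and stay open to other explanations. I will not extend it to full-length dead βPIX, whose additional domains could make it dominant negative.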